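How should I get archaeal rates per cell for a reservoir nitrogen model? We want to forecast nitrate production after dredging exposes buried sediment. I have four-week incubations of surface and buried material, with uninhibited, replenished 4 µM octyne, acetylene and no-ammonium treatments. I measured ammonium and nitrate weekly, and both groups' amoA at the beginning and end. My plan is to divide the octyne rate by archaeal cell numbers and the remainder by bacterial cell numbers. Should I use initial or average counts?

Your numerators could matter far more than that choice. Sediment bacteria can stay active under replenished octyne, sometimes at around half their normal rate. You would then credit their nitrate to archaea and understate the bacterial rate. If inhibition differs between layers, your dredging forecast would inherit a false contrast.

1. Look at bacterial amoA under octyne. An increase accompanied by nitrate production indicates that bacteria kept working, assuming ammonia oxidation is their only way to grow. Subtraction is reasonable only in layers where inhibition is validated.

2. Compare archaeal growth among treatments. Growth that persists under acetylene probably does not depend on nitrification, and large numbers need not mean a large contribution.

3. Use nitrate for rates, because ammonium is resupplied by the sediment.

4. Convert genes to cell density, B, using about one copy per archaeal cell and three per bacterial cell.

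5. Where inhibition is incomplete, fit each layer's treatments simultaneously. For each group, write r = f × vmax × B × C/(K + C) and dB/dt = Y × r − k × B. C is ammonium, K is half-saturation, Y is yield, k is decay, and vmax is the maximum per-cell rate you need. The activity fraction f is one without inhibitor and zero under acetylene. Under octyne, leave archaea at one and estimate the bacterial value for each layer. Set nitrate production to the sum of both rates, adding ammonium release, assimilation or nitrification-independent archaeal growth as the data demand.

6. Use Bayesian estimation with published priors. Log-transform nitrate and gene counts, and give sparse measurements more weight. Integrate the uninhibited rates to get each group's share.

Before exporting parameters, check that both nitrate and genes fit well. If vmax merely matches its prior, your incubation has not measured it. Carry that uncertainty into the forecast, and either assay comammox or state that the bacterial term may include them.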